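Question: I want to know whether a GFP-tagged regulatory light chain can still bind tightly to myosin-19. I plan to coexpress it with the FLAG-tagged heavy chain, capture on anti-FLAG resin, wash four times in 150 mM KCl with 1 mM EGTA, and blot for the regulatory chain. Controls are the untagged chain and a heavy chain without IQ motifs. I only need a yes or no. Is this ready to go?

Best answer: Washed resin gives an incomplete picture of any complex, because partners that dissociate quickly drain away. With myosin-19 in EGTA, that is probably why calmodulin goes undetected despite apparently filling most sites on the functional motor. Someone using your protocol to list all the light chains would get the wrong answer.

You, however, are asking only whether one named chain binds tightly, and surviving the washes is exactly that test. Calmodulin may well be lost, but the regulatory chain stays on under these conditions, so your comparison stands.

Go ahead. If the tagged chain comes down like the untagged one, and only when the IQ motifs are present, your answer is yes.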